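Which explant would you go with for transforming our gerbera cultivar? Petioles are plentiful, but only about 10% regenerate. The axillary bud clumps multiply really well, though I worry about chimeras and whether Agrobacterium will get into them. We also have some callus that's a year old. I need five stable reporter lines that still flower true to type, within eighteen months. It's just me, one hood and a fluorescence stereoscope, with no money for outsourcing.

I'd use petioles. They're plentiful enough to offset 10% regeneration, and their adventitious shoots are less often chimeric. Skip the old callus, which risks off-type flowers.

1. Spend two months on a kill curve and improving regeneration. Try young petiole bases on MS with 0.1 mg/L NAA and either 3 mg/L BA or 0.5 mg/L TDZ.
2. Inoculate about 150 weekly for three months (EHA105, OD600 0.5, 100 µM acetosyringone, three days' coculture), since well under 1% may give lines.
3. Select, keeping uniformly fluorescent shoots, and aim for ten independent lines.
4. Pot up by month twelve to compare flowers with untransformed plants.

If you have no fluorescent shoots by month six, switch to split bud clumps, then regenerate from their fluorescent petioles to clear chimeras.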